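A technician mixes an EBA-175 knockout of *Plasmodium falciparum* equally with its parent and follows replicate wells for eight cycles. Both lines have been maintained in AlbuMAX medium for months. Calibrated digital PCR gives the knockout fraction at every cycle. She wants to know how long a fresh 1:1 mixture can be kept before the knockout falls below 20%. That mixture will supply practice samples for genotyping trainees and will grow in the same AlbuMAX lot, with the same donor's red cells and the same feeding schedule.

**1. What could a quick reading of such a competition get wrong?**

It could mistake a cost in AlbuMAX for the cost of losing the gene in general. An invasion-ligand knockout may barely lag in AlbuMAX yet lose rapidly in human serum. Claims about a gene's importance therefore call for parallel competitions in both, after adapting each line to each medium for two cycles.

**2. Does the technician need a serum arm?**

She does not. Her practice culture will grow under the very conditions she measured, and both lines are already accustomed to them. No change of supplement separates her data from her prediction, so a serum result could not alter her schedule.

**3. How should she calculate the keeping time?**

She should use the ordinary fit. For each well, she regresses ln[p/(1−p)] on the number of 48-hour cycles, using only quantifiable knockout fractions p. The cost s is minus the mean slope. If s is positive, the odds fall from 1 to 1/4 in ln(4)/s cycles, and she should replace the mixture before then.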